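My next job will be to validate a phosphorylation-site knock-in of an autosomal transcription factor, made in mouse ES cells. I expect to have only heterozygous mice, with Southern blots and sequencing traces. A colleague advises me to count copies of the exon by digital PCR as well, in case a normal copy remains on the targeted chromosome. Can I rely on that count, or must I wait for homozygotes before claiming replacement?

I can rely on it. Exactly two copies in a heterozygote is sufficient evidence, because a retained normal copy raises the total to three. That is the distinction my other checks miss. A large tandem duplication leaves the local Southern fragments looking correct, and the untargeted chromosome guarantees a normal peak in the trace.

The assay has to recognize both versions of the mutated exon, since counting only the mutant would give one copy either way. I will pair it with a reference on another autosome and include wild-type littermates. The calculation is 2 × (target/reference in my heterozygote) ÷ (target/reference in wild type).

I also need DNA from the finished mouse line. Unequal crossing over during targeting is the likely source of such a duplication, but it could arise later, so frozen ES-cell DNA is not enough.

If I get three copies, I will extract again and move to another clone should the count hold. If I get two, I will write up the replacement without waiting for homozygotes.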